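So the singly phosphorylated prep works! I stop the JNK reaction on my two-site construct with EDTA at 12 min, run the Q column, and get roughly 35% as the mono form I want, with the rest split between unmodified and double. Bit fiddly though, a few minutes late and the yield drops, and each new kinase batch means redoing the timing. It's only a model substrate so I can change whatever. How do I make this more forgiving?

Change the substrate so that the reaction stops at the mono form by itself. A peak near 35% is about what two sites with similar rates give, so better timing won't gain much.

1. If you don't need the second site, mutate it to alanine and run to completion. Timing then hardly matters, and the Q column becomes a polishing step.
2. If it must remain phosphorylatable, make the wanted site serine and the other threonine, since JNK generally prefers serine. Keep the +1 proline at both, and match the flanks, which can override that preference. For independent sites, a fourfold rate gap gives about 53% of the wanted mono form, and tenfold gives about 72%, with a much broader peak.
3. If that gap is too small, give only the wanted site a -2 proline, or move the other N-terminal to the docking motif, where JNK1 is much slower and may never fill it. Keep the wanted site about 13 to 43 residues downstream, where exact spacing usually matters little. These patterns may not hold in every construct, so compare a few variants by Phos-tag time course.
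4. To remove the clock, limit ATP to about 1.1 to 1.3 equivalents per substrate and let it run out. This works best with well-separated rates and substrate at tens of micromolar or more. Titrate once, because background ATP hydrolysis consumes some.

Confirm the modified site by MS/MS, as the two mono isomers may coelute. For your next prep with the current construct, use a fifth of the kinase for about an hour, so being a few minutes late barely matters.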